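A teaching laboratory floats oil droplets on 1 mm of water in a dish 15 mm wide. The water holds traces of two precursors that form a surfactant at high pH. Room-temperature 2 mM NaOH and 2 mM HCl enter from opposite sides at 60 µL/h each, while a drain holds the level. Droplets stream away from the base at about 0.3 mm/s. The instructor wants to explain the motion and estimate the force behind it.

Surface motion in a fed layer can come from pumping, density differences or surface tension differences. Let h be depth, L width, μ viscosity and Q feed rate.

Dividing the feed rate by the cross-section gives the pumping speed, Q/(hL), which is about 1 µm/s here.

A horizontal density difference produces a pressure gradient of order Δρgh/L. Balancing it against viscous drag, with a no-slip floor and a return flow, gives a surface speed near Δρgh³/(48μL). With molar feeds at this depth, that can approach a millimetre per second, so circulation may appear without any surfactant and needs separate attribution.

These feeds, however, are only 2 mM. They differ from water by less than about 0.1 kg/m³, which gives roughly 1 µm/s, hundreds of times below the observed speed. Their salt and neutralisation heat are also negligible.

The usual reading therefore holds: surfactant formed near the base drives Marangoni flow. Balancing the surface stress Δγ/L against drag gives u ≈ Δγh/(4μL). Rearranging, Δγ ≈ 4μLu/h, or about 0.02 mN/m across the dish.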